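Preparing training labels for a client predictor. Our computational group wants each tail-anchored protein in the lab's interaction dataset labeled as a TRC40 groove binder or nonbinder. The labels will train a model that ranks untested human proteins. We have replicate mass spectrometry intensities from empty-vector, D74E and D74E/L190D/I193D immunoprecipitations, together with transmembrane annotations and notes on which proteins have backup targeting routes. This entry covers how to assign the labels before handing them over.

1. Flag central transmembrane histidines, because L190D/I193D can retain golgins carrying them. Ignore backup routes, which do not predict binding.
2. Normalize to bait and label blot-confirmed losses relative to D74E as binders.
3. Leave retained or enriched proteins unlabeled. The aspartates alter selectivity, so calling these nonbinders could teach the model to reject real clients.
4. Test them with D74E/L190K/I193K, which reverses the charge. Loss supports a binder label. Continued retention suggests another binding mode, so list those separately.
5. Mark the histidine flag as provisional, since it rests on three related golgins.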